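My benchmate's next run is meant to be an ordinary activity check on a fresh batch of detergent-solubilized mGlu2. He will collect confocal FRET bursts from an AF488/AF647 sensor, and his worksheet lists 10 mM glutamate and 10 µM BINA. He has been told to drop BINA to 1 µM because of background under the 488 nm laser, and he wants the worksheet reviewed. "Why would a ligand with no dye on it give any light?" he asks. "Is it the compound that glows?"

It may be the compound, but the source is unsettled, and an impurity or the stock solvent could also be responsible. What happens is clearer than why: adding BINA raises the background in these mGlu2 samples under 488 nm excitation. That knowledge comes from running such samples, without a quantified side-by-side test.

Having no attached dye does not make an additive dark. His receptor is picomolar and his modulator is micromolar, so very weak emission is enough to obscure single molecules. He need not identify the emitter to deal with it, because pipetting a tenth as much of the same stock reduces compound, impurities and solvent together. At 1 µM he gets separable bursts and usable histograms. He also keeps full reorientation of the Venus flytrap domains, since his glutamate is saturating.

The corrected worksheet should read as follows.

1. Passivate each well for an hour or longer with BSA at 1 mg/ml.
2. Make up 30 to 100 pM receptor in pH 7.4 Tris-buffered salts, supplemented with 0.005% LMNG, 0.0005% CHS and 0.005% GDN.
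3. Supply 10 mM glutamate and 1 µM BINA.
4. Set the initial powers to 25 µW for 488 nm and 12 µW for 635 nm.
5. Build the histogram from bursts containing at least 40 photons, spaced at most 0.16 ms apart, with stoichiometry between 0.3 and 0.7.

Persistent background would call for four receptor-free readings at 488 nm: plain buffer, solvent in buffer, 1 µM BINA and 10 µM BINA. These show whether to replace the solvent or move to a different lot or a redder donor.

His original 10 µM remains right for Cy3B or AF546 excited at 535 nm, and he should note the dose difference in any comparison with those sensors. For this AF488 batch, he should change the BINA line to 1 µM and run the check.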